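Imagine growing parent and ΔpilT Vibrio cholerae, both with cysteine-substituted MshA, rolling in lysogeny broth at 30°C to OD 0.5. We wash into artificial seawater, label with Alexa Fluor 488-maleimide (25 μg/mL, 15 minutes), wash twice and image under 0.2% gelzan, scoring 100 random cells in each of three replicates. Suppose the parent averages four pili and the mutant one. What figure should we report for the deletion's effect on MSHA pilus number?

I might expect deleting a retraction motor to leave more pili outside, so a drop makes me consider breakage. Pili that cannot retract might grow long and shear during rolling or washing. To explain this result, though, the mutant would have to lose three quarters of its pili beyond whatever the parent loses. Both strains build filaments from the same pilin and receive the same mild handling, far gentler than the vigorous vortexing or blending used to strip pili. Breakage would also often leave a countable stub. Some loss is plausible, but a selective fourfold loss is unlikely.

Could the mutant simply label less well? Maleimide reacts directly with exposed cysteines on extended pili, so staining them does not require retraction. Differences in cell-body brightness should have little effect on filament counts.

I would report a 75% reduction in surface MSHA pili per cell, from a mean of four to one, which is a fourfold decrease or three fewer pili per cell, with the spread across the three replicate means. That describes pilus number under these conditions, without specifying which step of pilus assembly or maintenance PilT affects.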